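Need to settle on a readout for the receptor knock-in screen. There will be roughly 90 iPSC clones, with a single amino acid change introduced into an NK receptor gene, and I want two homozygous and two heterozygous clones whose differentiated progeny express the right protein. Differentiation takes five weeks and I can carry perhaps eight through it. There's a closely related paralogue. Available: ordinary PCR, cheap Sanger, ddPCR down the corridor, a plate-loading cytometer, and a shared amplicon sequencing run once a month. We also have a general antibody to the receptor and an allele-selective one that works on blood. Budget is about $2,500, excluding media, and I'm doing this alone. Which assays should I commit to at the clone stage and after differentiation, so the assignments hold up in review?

I'd commit to gene-specific PCR and Sanger on all 90 clones, amplicon sequencing and ddPCR on the shortlist, and flow plus cDNA sequencing after differentiation. Assign genotypes from DNA, because antibody staining also varies with maturation and expression level.

Freeze a replica plate first. Amplify 500 to 800 bp with primer 3' ends on bases that distinguish the paralogue, keeping at least one primer outside the donor homology. Confirm on parental DNA that the internal distinguishing bases read as your gene alone, since co-amplified paralogue can make a homozygote look heterozygous.

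Take about 12 candidates into the monthly run, sequencing both the target and the corresponding paralogue site. This catches paralogue editing, mixed clones and indels on the second allele of heterozygotes. Run gene-specific copy number ddPCR at the edit site on those and the parent, because a deleted allele can masquerade as homozygosity. Check that flanking heterozygous SNPs are retained to exclude copy-neutral loss of heterozygosity. If the run is weeks away, start differentiating on Sanger and ddPCR results and confirm in parallel.

Carry three homozygotes, three heterozygotes, one unedited sibling clone and the parent, which gives you a spare of each edited genotype. Check their karyotypes and mycoplasma status, and sequence the top few predicted off-target sites in the final four.

After differentiation, use the general antibody to show surface expression, and gene-specific RT-PCR and Sanger, with a control lacking reverse transcriptase, to show which alleles are expressed. Stain with the general and selective antibodies in separate wells, as they may compete, gating on live CD45+ CD56+ CD3- cells and including genotyped blood donors. Check whether either antibody binds the paralogue.

Working on blood doesn't guarantee that the selective antibody will work on your cells. MEM154, for example, types CD16A-158V on blood NK cells but can barely stain NK-92 transfectants expressing it, probably because they carry much less receptor. Your progeny may or may not be bright enough, so compare sequence-verified homozygous edited and unedited cells with similar general antibody staining. Report the ratio of background-subtracted selective to general signal only if those separate reproducibly. Otherwise, weak selective staining is uninformative and no reason to discard a clone. Repeat the differentiation for the final four.

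Allow roughly $600 for PCR and Sanger, $300 for amplicons, $350 for ddPCR, $900 for SNP arrays on the final four and parent (covering karyotype), and $350 for flow and cDNA work, subject to local prices.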